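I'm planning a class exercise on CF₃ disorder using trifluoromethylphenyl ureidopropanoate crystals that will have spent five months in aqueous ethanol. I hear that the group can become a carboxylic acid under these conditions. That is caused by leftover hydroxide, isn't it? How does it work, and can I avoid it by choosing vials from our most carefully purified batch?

The conversion does occur in one such urea carboxylate over weeks, but its cause is less certain. Hydrolysis is the best guess, perhaps assisted by the carboxylate itself and an NH para to CF₃. Stray hydroxide is another candidate, so careful purification might not protect you. Your students could end up fitting fluorines to oxygens. Compare a washed crystal, liquor and original solid by accurate-mass negative electrospray, seeking an ion 23.998 Da under the parent. Try planar carboxyl for crystals containing it, and build the disorder exercise only on crystals that retain CF₃.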